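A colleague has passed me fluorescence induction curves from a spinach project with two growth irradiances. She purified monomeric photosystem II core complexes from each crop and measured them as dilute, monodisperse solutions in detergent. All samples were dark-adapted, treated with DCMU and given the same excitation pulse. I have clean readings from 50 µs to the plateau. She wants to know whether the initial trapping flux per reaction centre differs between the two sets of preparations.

Two growth irradiances would make me cautious if these were leaves. In a membrane, closed centres can hand excitation to open neighbours, flattening the early rise. When growth light changes that connectivity, slope-based fluxes are biased unequally between treatments.

These samples, however, are separate monomers in dilute solution. Each particle has one reaction centre and no neighbour to receive its excitation. The assumption of independent units holds whichever crop supplied them, so I will use the ordinary calculation.

I take F50 and F300 at 50 and 300 µs. With DCMU blocking onward electron transfer, the plateau Fm represents full closure, so the normalised initial slope gives trapping directly as TR/RC = 4(F300 − F50)/(Fm − F50).

I will average technical repeats and compare the treatments using independent preparations as replicates. No connectivity factor belongs in this analysis, and any odd early curvature would need another explanation. My reply will say that the values describe isolated cores under her pulse, since purification removed the outer antenna.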